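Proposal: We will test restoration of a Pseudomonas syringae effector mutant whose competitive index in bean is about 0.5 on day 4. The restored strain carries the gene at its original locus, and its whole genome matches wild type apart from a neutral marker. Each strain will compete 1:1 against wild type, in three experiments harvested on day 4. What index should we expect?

Review: Restoration is being scored once, on a date chosen for the defect, and such deadlines can turn a delay into an apparent failure. Neurons in thick slices likewise seem resistant to a blocker that simply hasn't had time to act. With effectors supplied on plasmids, rescue can be missing on day 4 and look complete only on day 14, well into the population plateau.

For that to happen here, however, the restored strain would have to differ from wild type in some way that could slow it. Yours has the same gene, position and copy number, and no added plasmid. It should keep pace from the outset.

Expect an index near 1, against about 0.5 for the mutant. I support the day 4 harvest as written.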